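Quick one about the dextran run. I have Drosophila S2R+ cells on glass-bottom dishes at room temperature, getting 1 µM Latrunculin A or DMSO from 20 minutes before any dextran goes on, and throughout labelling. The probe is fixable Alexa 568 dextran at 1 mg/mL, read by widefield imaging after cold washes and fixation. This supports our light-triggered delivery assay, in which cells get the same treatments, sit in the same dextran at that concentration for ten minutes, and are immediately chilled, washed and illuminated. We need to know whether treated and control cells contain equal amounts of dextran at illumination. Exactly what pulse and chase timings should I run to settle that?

The quantity I need is how much dextran a cell holds when the light comes on, and the delivery assay fixes that moment at ten minutes of loading followed by chilling. My instinct is to copy it, but that assumes a ten-minute measurement isn't hiding something. Latrunculin could slow both uptake and recycling, leaving similar totals despite quite different trafficking. A very short pulse would isolate entry better, and a chase would expose differences in loss.

Would either change my answer, though? If reduced entry and reduced loss cancel at ten minutes, the cells really do contain equal amounts at illumination. If they don't cancel, the ten-minute measurement shows the difference. A shorter pulse or a warm chase would describe cells in a state the delivery assay never uses. Likewise, any saturation at 1 mg/mL is shared by both experiments, as is the twenty-minute pretreatment.

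I also wonder whether the cells could change between chilling and readout. Cold largely stops membrane traffic, so the washes shouldn't act as a hidden chase, and the dextran is fixable. Those washes also remove free probe, and dextran generally binds cell surfaces weakly, so I see no reason to add a stripping step.

The imaging deserves a little more thought. S2R+ cells spread on glass, and latrunculin can make them retract. The same amount of dye in a smaller footprint would raise the mean pixel intensity, so I need the total for each cell.

I'll run a single ten-minute pulse with no chase, at 1 mg/mL and room temperature, after twenty minutes of Latrunculin A or DMSO and with treatment maintained during labelling. Then I'll immediately chill, wash cold and fix, and compare background-subtracted total fluorescence per cell. I'm confident these timings capture the load at illumination.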